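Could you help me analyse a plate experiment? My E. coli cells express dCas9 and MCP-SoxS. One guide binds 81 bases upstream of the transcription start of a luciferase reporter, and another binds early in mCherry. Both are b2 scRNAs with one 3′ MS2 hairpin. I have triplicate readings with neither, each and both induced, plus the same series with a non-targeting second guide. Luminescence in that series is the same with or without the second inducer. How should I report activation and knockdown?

Your signals arise as each guide loads into dCas9 and takes it to a site where it either recruits polymerase or obstructs transcription. Trouble can start when the repressor is a plain sgRNA, which seems to capture dCas9 at the expense of an MS2 guide and can suppress activation even without a target. Reports on that vary between labs, so a non-targeting control is worth checking in any new strain.

Your guides already have an identical scaffold, so that imbalance is absent. Your control also shows no sign that they are exhausting dCas9 at these doses. Keep the constructs and use the standard analysis.

Subtract the blanks and divide each signal by culture density. For activation, divide luminescence with the first guide induced by the uninduced value. For knockdown, take one minus the ratio of induced to uninduced mCherry. Calculate both again for the doubly induced cultures, and show the individual replicates and the control series. You can read the mCherry decrease as ordinary repression, because SoxS recruited downstream does not prevent it.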